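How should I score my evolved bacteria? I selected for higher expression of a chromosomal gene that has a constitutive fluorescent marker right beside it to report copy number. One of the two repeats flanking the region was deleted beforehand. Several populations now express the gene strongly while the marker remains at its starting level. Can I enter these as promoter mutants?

Not yet, because they may carry extra copies of the gene without the marker. Your deletion closed only the commonest route to amplification. Duplications also form without repeats, often enough to beat the few substitutions that would help. Since the marker gives no benefit, a duplication that stops short of it is still selected, however small the gap.

Streak each population and pick a bright colony and an ancestral-looking one, keeping unselected growth brief because extra copies are easily lost. Run qPCR on the selected gene itself against a distant single-copy locus. Take target Ct minus reference Ct, then subtract the same difference in the ancestor to get ΔΔCt. With efficiencies near 100%, copy number is 2^(−ΔΔCt). Ancestral replicates give you the single-copy range.

Sequence the promoter in those clones too. If extra copies account for the rise in expression, score amplification alone. If expression clearly exceeds dosage, suspect an additional mutation. A single-copy clone with a changed promoter is your real candidate, which you can confirm by rebuilding the change in the ancestor. Leave clones with neither change unassigned.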